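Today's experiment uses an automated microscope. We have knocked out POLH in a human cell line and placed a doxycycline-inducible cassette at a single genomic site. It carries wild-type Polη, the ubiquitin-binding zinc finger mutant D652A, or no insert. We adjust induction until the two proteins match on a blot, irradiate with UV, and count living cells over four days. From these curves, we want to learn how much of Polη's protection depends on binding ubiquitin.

Before answering, build a line that has no zinc finger at all. Express residues 1–511 with a C-terminal nuclear localization signal. Why? Point mutants of this domain, the UBZ, can accumulate poorly on chromatin, while the truncation gets there and rescues considerably. Neither binds ubiquitin, so lost binding cannot explain a gap between them. Your matched blot will miss this.

The truncation also loses the PCNA-binding box PIP2, so its proper partner is a full-length PIP2 mutant. Find each line's D37, the dose leaving 37% survival, and calculate rescue lost as (wild type − construct)/(wild type − no insert). Subtract the PIP2 mutant's value from the truncation's. Expect a partial contribution.

Next, extract irradiated and untreated cells with mild detergent, digest the pellets with micrococcal nuclease, and blot the fractions. Imaging foci will not do, because PIP2 mutants protect cells without forming them.

Finally, check for redundancy. If the truncation with PIP1 and PIP3 mutated rescues worse than the full-length triple PIP mutant, that supports a UBZ role. Your estimate remains approximate, since truncating also removes RAD18-binding, REV1-binding and regulatory sites.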